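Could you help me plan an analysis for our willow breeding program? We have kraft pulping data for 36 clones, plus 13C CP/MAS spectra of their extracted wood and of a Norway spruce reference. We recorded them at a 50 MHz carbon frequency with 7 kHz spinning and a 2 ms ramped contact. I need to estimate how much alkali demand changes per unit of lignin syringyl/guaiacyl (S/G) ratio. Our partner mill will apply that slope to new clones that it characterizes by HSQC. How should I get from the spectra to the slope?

Your slope depends on the scale of the S/G axis, so get the ratios by constrained peak fitting. Subtracting a scaled spruce spectrum would give values about half as large and bunched together, probably because spruce has its own 153 ppm shoulder and removing it strips out real S signal. The clones would stay in roughly the right order, so the regression could look convincing while being much too steep for the mill's HSQC values.

1. Build a model with S carbons 3 and 5 at 153 ppm and G carbons 3 and 4 at 148.5 and 146.5 ppm. Add any signals that reach into the window.

2. Start with pseudo-Voigt lines, 90% Gaussian and 10% Lorentzian. Borrow positions and widths from two-dimensional carbon correlation spectra of 13C-enriched wood if you can. Estimating widths from the spruce and your most S-rich clone is a sensible but untested fallback.

3. Fit one typical willow, holding positions within about 0.1 ppm of established values and adjusting widths and shapes only slightly.

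4. Freeze those parameters and fit all 36 spectra, varying nothing but the amplitudes.

5. Compute S/G = A(153) / [A(148.5) + A(146.5)] from the areas. At your settings, it is reasonable to assume that S and G cross-polarize equally.

6. Run the whole procedure about seven times from different starts, taking the Gaussian fraction from 90% down to 10%. Expect standard deviations around 0.1–0.2, which reflect only the sensitivity of the fit.

7. Examine the residuals for the highest and lowest clones, and send several clones spanning the range for the mill's HSQC. This fitting approach rests on poplar, and other labs have had mixed results, so you need that check. Agreement is encouraging but not proof, since HSQC is semi-quantitative too.

8. Regress alkali demand on the mean ratios. Recalculate the slope for each fitting run, and give the mill that spread alongside the regression's confidence interval.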